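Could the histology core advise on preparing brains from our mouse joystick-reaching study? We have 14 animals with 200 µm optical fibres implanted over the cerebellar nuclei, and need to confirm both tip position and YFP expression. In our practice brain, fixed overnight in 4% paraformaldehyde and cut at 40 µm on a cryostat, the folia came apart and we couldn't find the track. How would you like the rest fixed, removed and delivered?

Please perfuse the remaining animals and post-fix with the fibres still in place, so the tracks hold their shape. The folia most likely separated through incomplete fixation or cryoprotection, or because nothing supported them once cut.

Perfuse with about 20 ml of PBS, then 30 to 50 ml of fresh, cold 4% paraformaldehyde. Remove the skin and jaw, open the skull base, and post-fix the head for 24 hours at 4°C. Withdraw the implant straight along its axis before freeing the brain, taking care that the dura doesn't drag on the cerebellum.

Deliver the brains cold, dark and unfrozen in PBS with 0.02% sodium azide, with animal ID, implant side, coordinates and angle. They should then sink in 15% and 30% sucrose, roughly a day or two each, and be embedded in gelatin to hold the folia together. Request 40 to 50 µm coronal sections, all kept in order, since a track spans only four or five. Mounting directly onto charged slides also works if native YFP is bright.

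A DAPI counterstain helps locate the tip, GFAP staining reveals faint tracks, and an anti-GFP antibody rescues weak YFP. Send one brain first so we can check it before you commit the rest.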